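How much does one satisfied requirement prove? A Pseudomonas colony that clears milk agar secretes one protein-cutting enzyme. Living on milk protein takes a second as well, and some clearing colonies borrow that from their neighbours. A census of clear zones therefore finds too many cooperators.

Similarly, a live/dead stain shows that cells in cold-stored lung slices have intact membranes. After weeks with iron chelators, slices can stain acceptably yet regain little metabolic activity, perhaps because they have lost needed iron. Both tests certify a whole from a part.

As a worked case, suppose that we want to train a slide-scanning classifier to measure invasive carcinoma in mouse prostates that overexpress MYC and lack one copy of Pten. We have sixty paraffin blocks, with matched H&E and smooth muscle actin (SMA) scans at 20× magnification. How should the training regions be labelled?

The easiest label, an absent SMA ring, is partial evidence, like the clear zone. With MYC alone, cribriform lesions often lose nearly all SMA while still in situ and retaining basal cells. If that holds with reduced Pten, the classifier would learn to overcall invasion, and testing it against similar labels would conceal the fault.

Label a pilot set with and without adjacent keratin 5 or p63 sections to measure the disagreement, using benign glands as staining controls. Assign carcinoma only where glands infiltrate and basal cells are wholly absent on two levels. Give cribriform lesions and the microinvasive buds arising from them separate classes. Do not require marked atypia in those buds, since with MYC alone they show less than prostatic intraepithelial neoplasia does.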